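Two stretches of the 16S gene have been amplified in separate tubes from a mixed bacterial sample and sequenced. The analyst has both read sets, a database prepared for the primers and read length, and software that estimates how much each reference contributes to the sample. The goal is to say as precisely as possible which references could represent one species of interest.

**1. Must using both stretches narrow the answer?**

No. Intersecting lists could never add candidates, but this software models read counts and assumes equal contributions across the regions a reference amplifies. An excess from biased PCR may be attributed to additional references that amplify in just that region, while miscalled bases support near-identical ones. Despite an average gain, perhaps a third or more of species may fare better with one region. Evidence for that share is thin, so test your own target.

**2. How is that test done?**

Reconstruct the entire community three times without changing settings: first region, second region, and both. From each output, take all groups of indistinguishable references belonging to the species, since one organism can span several. Share each group's frequency evenly among its members and divide by the species total to obtain p. Compare the effective candidate counts, exp(−Σ p ln p).

**3. What belongs in the report?**

Give all three counts and the narrowest run's list, marked provisional and checked against both read sets. If the joint run lost, note any regional read imbalance and added references that amplify in only one region.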